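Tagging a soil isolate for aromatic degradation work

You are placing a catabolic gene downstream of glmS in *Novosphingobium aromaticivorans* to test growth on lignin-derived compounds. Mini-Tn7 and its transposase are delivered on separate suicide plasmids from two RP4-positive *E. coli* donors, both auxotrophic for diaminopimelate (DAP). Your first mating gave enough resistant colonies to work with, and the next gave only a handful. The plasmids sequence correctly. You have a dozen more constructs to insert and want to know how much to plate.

**Likely cause.** Triparental Tn7 delivery is erratic in this species, and frequencies can differ a hundredfold or more between matings. One good result is therefore a poor basis for planning. In wild-type *Rhodobacter sphaeroides*, the same arrangement can give nothing.

**Main remedy.** Bring in an additional *E. coli* strain carrying an RP4 helper plasmid, such as pEVS104. Do not skip it because your donors are already transfer-proficient. It increases recovery regardless, by an unexplained mechanism. A DAP-dependent helper will be eliminated along with the donors.

1. Normalize washed cells to OD600 3.
2. To 1 mL of *Novosphingobium*, add 400 µL each of helper and transposon donor, plus 200 µL of transposase donor.
3. Collect the cells at 4,000 × g and place them as a spot on antibiotic-free agar containing DAP. Leave for four hours at 30°C.
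4. Scrape into 1 mL. Put dilutions, then the concentrated remainder, on selective agar lacking DAP. Also plate dilutions without antibiotic or DAP to count recipients.
5. Compute frequency as resistant CFU ÷ total recipient CFU. Expected colonies are frequency × recipients plated, so a frequency of 10⁻⁶ would require 10⁸ recipients for about 100 colonies.

The helper's benefit has not been widely tested. Run several matings with and without it, and plan from your lower frequencies.

**If colonies remain scarce.** In *Rhodobacter*, recovery improves substantially when the recipient already expresses tnsABCD from a replicating pBBR1 plasmid, probably because transient expression is limiting. Grow that recipient under plasmid selection, deliver the transposon, then culture integrants without selection and patch about twenty for loss of the plasmid marker. This is not established for *Novosphingobium*, so test it beside your ordinary recipient and confirm that the plasmid can be cured.

**Before using the strains.** Check the insertion junction by PCR, confirm that the cargo is expressed, and compare growth against the parent in your assay medium.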